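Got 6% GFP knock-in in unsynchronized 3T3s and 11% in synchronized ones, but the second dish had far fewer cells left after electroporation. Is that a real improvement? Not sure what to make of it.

It may be, but one dish per condition can't establish it. A roughly twofold gain is plausible with synchronization, but it could also reflect variation between electroporations or selective survival. What usually matters is how many live knock-in cells you recover, so multiply each percentage by its live cell count. With equal inputs, the synchronized dish needs about 55% as many cells as the other to break even. If it had fewer, your yield fell.

Check the measurement too. Dying cells autofluoresce, so use a viability dye and set gates on mock-pulsed cells given the same treatment. Unintegrated donor can also express GFP, and lingers in slowly dividing cells. Reread both dishes at 7 to 10 days and confirm integration by junction PCR.

To settle it, compare both conditions on three separate days, with equal live cell numbers and a donor-only control. Count at 24 hours and again when you measure GFP. If you used overnight nocodazole, it can leave fibroblasts too fragile for their usual pulse. That may not hold in every line, so include synchronized, unpulsed cells to see whether the block itself is toxic. If so, shorten it. If only pulsed cells die, allow a few hours of release first or test about 75%, 85% and 100% of your usual voltage, keeping whichever gives the most live transfected cells.

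If you can sort, I'd stay with unsynchronized cells, since 6% is plenty. Synchronization is more useful when you're picking clones blind, where 11% would nearly halve the screening.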